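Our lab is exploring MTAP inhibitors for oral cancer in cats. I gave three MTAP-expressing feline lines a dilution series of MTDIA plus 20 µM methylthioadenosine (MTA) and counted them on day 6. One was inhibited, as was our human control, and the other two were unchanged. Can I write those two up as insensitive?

Growth inhibition from blocking MTAP can develop slowly, so a curve that is flat on day 6 may yield a nanomolar IC50 on day 12, however promptly your control responded. A protective early increase in MTAP is one possible reason.

Before dismissing either line or using it for comparison, treat for at least 12 days, supplying fresh medium, MTDIA and MTA every other day. Every fourth day, count against MTA-only cultures and replate with more space. Only persistently flat curves justify "insensitive." This schedule is borrowed from limited human cell work, so follow any falling IC50 until it steadies.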